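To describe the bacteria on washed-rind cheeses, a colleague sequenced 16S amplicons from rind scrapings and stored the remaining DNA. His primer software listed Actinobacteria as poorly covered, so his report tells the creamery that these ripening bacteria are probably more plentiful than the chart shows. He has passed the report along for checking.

Amplicon percentages arise from competition, in which any template that amplifies better than the sample average gains ground. Actinobacteria could thus be inflated despite their mismatches, and his sentence should wait. He should quantify them and total bacteria by qPCR in the stored DNA, then divide their read fraction by their fraction of total copies. A quotient consistently above one across replicates indicates excess, while one below indicates a shortfall. He should also check both weighted scores and unweighted mismatch totals against that outcome. The totals may predict better, although support is limited.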